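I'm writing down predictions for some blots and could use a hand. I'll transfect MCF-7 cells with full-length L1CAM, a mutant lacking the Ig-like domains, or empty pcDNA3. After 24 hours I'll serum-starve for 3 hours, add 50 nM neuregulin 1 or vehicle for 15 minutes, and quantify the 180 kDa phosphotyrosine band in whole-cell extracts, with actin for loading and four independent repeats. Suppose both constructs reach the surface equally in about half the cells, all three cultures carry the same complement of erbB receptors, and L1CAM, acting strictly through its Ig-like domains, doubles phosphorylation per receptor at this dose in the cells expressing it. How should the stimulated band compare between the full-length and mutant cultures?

Let's follow the phosphate, starting with the receptors that receive it. If L1CAM raised erbB3 abundance, we could get a stronger band without greater sensitivity. But our cultures have the same receptor complement, so that contributes nothing here.

Neuregulin then drives phosphorylation, mainly of erbB3 and erbB2. Phosphatases and degradation remove some, but our assumed doubling is already the net effect at this dose. Internalised receptors stay in a whole-cell extract, and with phosphatase inhibitors, extraction and transfer losses should be similar across lanes.

Lysis also pools expressing and non-expressing cells. The full-length culture gives us 0.5 × 2 + 0.5 × 1 = 1.5 units. The mutant reaches the surface but cannot enhance phosphorylation, so that culture gives 1. Actin corrects loading without undoing this dilution.

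On the blot, other phosphoproteins near 180 kDa, such as IRS-1, could add background. They would need to rival the receptor signal to halve the excess, which is unlikely after starvation and strong neuregulin stimulation. Our vehicle lanes will show the basal contribution.

We should therefore predict a stimulated band roughly 1.5 times as strong with full-length L1CAM as with the mutant, slightly less with background, and the mutant should match empty vector.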